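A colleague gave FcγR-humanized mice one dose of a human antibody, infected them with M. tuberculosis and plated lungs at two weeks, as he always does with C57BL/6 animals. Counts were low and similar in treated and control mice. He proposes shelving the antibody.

This result is too weak to rule out protection. Even untreated, humanized mice can trail wild-type lung burdens at two weeks before catching up around four, so the borrowed endpoint may have left little reduction to see. He should repeat with 50 μg intraperitoneally on days −1 and 10, then harvest near day 21. That maintains exposure and still precedes the anti-human IgG response expected at four to five weeks. Because this timing is a default with limited support, he should verify that control counts leave room for the expected drop.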